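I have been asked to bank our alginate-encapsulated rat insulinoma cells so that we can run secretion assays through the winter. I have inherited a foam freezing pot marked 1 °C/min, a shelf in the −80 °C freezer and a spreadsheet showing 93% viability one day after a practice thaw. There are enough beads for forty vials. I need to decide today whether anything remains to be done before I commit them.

I need the pot's real cooling curve, since identically rated pots can differ roughly threefold. I'll log a medium-filled dummy vial, with the intended load and starting temperature, over about four runs. Going from −10 to −40 °C should take around half an hour. If it is much quicker, I'll insulate and remeasure.

That 93% could include cells that will die later or secrete poorly. I'll therefore compare pilot beads with unfrozen ones at 24 and 96 hours for death, total cell number and insulin release before committing the batch.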